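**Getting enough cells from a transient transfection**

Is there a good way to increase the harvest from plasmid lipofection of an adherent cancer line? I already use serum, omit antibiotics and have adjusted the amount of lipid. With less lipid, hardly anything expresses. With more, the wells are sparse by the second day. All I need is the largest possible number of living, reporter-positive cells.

**Best answer:** Try a pan-caspase inhibitor during the transfection. Sensitive lines can lose half or more of their cells, largely through apoptosis, and none of your adjustments blocks that pathway directly. Inhibiting it can also raise the percentage expressing, for reasons that remain unclear.

Twenty minutes ahead of the complexes, dilute 50 mM Q-VD-OPh in DMSO 1:500 into the complete medium, making 100 µM. Maintain it through any medium changes until readout or 48 hours, whichever is sooner. For longer cultures, you can then wash twice and return to normal medium.

This is established in very few lines, so test yours in triplicate against 0.2% DMSO and untransfected controls. See whether 10 or 30 µM does equally well. Collect floaters along with the monolayer, and score the absolute number of dye-excluding, reporter-positive cells. A smaller sub-G1 population supports an apoptotic explanation.

Skip this if your subject is apoptosis or another caspase-dependent process, and remember that rescued cells may still show stress signaling.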